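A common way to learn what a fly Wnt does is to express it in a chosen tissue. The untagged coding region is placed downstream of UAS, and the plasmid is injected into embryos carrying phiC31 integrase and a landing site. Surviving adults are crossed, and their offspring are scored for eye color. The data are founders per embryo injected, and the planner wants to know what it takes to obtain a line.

Reading zero founders as too few injections overlooks survival. Expected founders equal embryos × fraction becoming fertile adults × fraction transmitting. In pUASTattB, untagged Wg, Wnt2, Wnt4, Wnt6 or Wnt10 can push the middle term to zero without Gal4, probably through basal hsp70 transcription. Multiplying embryos then achieves nothing, and cooling or diluting may not restore survival. It follows that the design must protect that term, so start with a cassette flanked by gypsy insulators. Because uninsulated Wg works in some labs, measure your own survival against a harmless construct before scaling up.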